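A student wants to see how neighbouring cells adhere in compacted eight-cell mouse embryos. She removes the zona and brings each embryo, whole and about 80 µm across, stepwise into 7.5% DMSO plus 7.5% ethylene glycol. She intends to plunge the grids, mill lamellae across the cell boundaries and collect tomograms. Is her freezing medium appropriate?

**1. When would this medium be too strong?**

It is excessive for isolated 6/8-cell blastomeres, which vitrify in 2.33% of each agent, though not in 1.75%. The surplus weakens protein contrast, so smaller specimens call for titrating down to the lowest reliable dose.

**2. Has her specimen become smaller?**

No. She freezes whole embryos, as studying their contacts requires, and 7.5% of each is the dose meant for that size.

**3. What should she do?**

She should proceed as planned and check the ice as usual. The single-cell dose would risk crystallization.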